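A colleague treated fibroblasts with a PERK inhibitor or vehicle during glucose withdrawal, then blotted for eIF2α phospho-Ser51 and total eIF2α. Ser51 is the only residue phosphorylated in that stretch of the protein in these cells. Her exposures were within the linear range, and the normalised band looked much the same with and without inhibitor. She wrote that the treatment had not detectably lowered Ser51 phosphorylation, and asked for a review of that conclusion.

A phospho-specific band arises from all the molecules that the antibody can bind. When it accepts either or both of two neighbouring phosphates, loss of the double form can be offset by gain of the single form, and the two need separating by mass. Here Ser51 stands alone, so a molecule that loses its phosphate also stops contributing signal. Her Western is adequate and her conclusion holds. She should report the phospho/total ratio with its variation across replicates, stating that she detected no decrease at this dose and time.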